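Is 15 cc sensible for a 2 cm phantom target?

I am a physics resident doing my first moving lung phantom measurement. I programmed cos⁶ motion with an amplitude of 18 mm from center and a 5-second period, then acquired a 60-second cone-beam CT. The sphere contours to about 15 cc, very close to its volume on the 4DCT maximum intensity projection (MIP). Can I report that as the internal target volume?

The standard approach is to expect the swept volume, and its weakness is that briefly visited positions can vanish on very fast scans. With a 6-second acquisition, your motion would leave only about 5 cc near exhale. Your acquisition lasted 60 seconds, however, so twelve breaths sampled the whole path from many directions, and the standard approach holds.

Using d = 2 cm and A = 1.8 cm, πd³/6 + πd²A/2 gives 15.5 cc, consistent with both contours. Register on the phantom body, confirm that the contours overlap, and report your 15 cc.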